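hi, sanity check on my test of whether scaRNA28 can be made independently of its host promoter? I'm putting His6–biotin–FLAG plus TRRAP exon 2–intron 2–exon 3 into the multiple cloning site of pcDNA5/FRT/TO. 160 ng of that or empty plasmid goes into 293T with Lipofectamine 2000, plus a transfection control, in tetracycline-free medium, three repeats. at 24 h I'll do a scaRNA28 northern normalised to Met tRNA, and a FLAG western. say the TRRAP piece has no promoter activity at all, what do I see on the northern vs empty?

You should still see more scaRNA28 than with empty vector, probably a lot more, even if the TRRAP piece has no promoter activity.

The multiple cloning site in pcDNA5/FRT/TO sits downstream of a CMV promoter with two tet operators. That promoter is only off when the Tet repressor is present, and ordinary 293T cells don't make it, so tetracycline-free medium won't silence anything. CMV will transcribe your tagged exon–intron–exon cassette, and scaRNA28 can then be processed from the intron, just as it is from the native TRRAP transcript. Empty vector will show only the endogenous band. Normalising to Met tRNA and the transfection control won't tell you which promoter made the extra RNA.

The FLAG western should be positive too, provided the spliced product is in frame and stable enough to detect. That would confirm transcription from upstream of the tag, though a blank western wouldn't rule it out for such a small protein.

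To test independence, delete the CMV promoter or move the fragment into a promoterless backbone, ideally with an upstream poly(A) signal to limit read-through. Compare that with its matching empty vector, and keep your current construct as the positive control for processing. Switching to T-REx cells is less convincing, because transiently transfected plasmid can still leak. A reproducible rise above the endogenous band without CMV would support an internal promoter, which you could then map by deletion.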